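Size-exclusion chromatography is used to show that two proteins form a complex, because bound partners travel together. Purified trimers of the synaptic protein gephyrin, however, travel apart from a shortened form of its partner collybistin. Brain lipids or larger gephyrin assemblies bring them together, probably by favouring a contact between gephyrin molecules. Purity can thus cost an interaction the conditions it requires.

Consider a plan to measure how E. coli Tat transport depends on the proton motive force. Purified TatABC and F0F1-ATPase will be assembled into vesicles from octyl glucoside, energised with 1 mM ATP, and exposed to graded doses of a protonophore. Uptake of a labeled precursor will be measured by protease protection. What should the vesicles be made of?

Here again, a defined mixture replaces a complex environment, and any step assisted by the omitted neighbours will weaken. TatABC and its precursor take the places of the two synaptic proteins, while a plain phospholipid bilayer is the equivalent of plain buffer. Transport would be negligible at every dose, wrongly suggesting that the ATPase cannot provide enough driving force.

A general lipid extract helps gephyrin, but Tat has a particular requirement for the glycolipid MPIase, which even extracts of active membranes fail to deliver adequately. Form the proteoliposomes from octyl glucoside with E. coli polar lipids, then fuse in liposomes containing purified MPIase and diacylglycerol, to about 5% each of final phospholipid. Diacylglycerol stabilises the proton motive force but cannot substitute for MPIase. Use one fused batch for the whole titration, and count protected precursor as transported, because its signal peptide may be left uncleaved.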